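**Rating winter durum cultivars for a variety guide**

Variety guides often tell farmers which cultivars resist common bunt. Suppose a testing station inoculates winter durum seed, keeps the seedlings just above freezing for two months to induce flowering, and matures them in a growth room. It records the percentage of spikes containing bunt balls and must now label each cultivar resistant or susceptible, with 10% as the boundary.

A threshold belongs to the conditions for which it was set. Bread wheats that resist bunt outdoors can exceed this boundary after prolonged artificial cold and indoor growth, even when the overall ranking changes little. Whether durum behaves likewise needs checking with one spore lot in both environments.

The station should therefore assign labels from replicated, autumn-sown field plots over two seasons, with at least half the susceptible control's spikes diseased. A cultivar is susceptible when it repeatedly exceeds 10% there. A growth-room failure alone remains unconfirmed.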